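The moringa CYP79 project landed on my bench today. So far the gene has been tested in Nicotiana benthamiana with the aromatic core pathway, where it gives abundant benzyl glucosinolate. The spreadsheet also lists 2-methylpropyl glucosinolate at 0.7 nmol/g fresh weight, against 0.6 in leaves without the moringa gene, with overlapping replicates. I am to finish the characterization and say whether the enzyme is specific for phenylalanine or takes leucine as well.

I should keep the 0.7 intact and show it beside two controls, one lacking a CYP79 and one expressing CYP79A2, which uses phenylalanine. A busy CYP79 can drive the host's 2-methylpropyl background below detection. The moringa enzyme is certainly busy, so the 0.6 that I am tempted to remove may not exist in its leaves. No amount of replication would repair that error.

First, I will set up all three treatments together, with the same downstream genes and per-strain doses, and measure the full product panel in each. The uncorrected means and detection limits go into one table.

Next comes the comparison between controls. A lower 2-methylpropyl level with CYP79A2 means that the contributions are not additive. Only a demonstrably steady background would justify subtraction, although for the large benzyl peak it makes little difference.

For attribution, my lower bound is the candidate mean minus the no-CYP79 mean, floored at zero, and my upper bound is the candidate mean. That currently gives 0.1–0.7 nmol/g, before sampling error and provided the enzyme does not stimulate host production.

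A significant rise over the no-CYP79 leaves would support leucine use, whereas another tie would settle nothing. If CYP79A2 is about as productive as my enzyme and wipes out the peak, its survival in my samples points toward slight real activity. I would then look for the oxime in microsomes supplied with leucine as the sole amino acid.

Before writing "specific", I also need a run with the aliphatic core pathway. Both sets handle both substrate classes, but leucine-derived yield can differ severalfold. Chain elongation genes get a separate treatment because they can reshape the profile.

CYP79A2 will not become my new blank. Little evidence exists on suppression, competition is only a guess at its cause, and enzymes may suppress unequally. My conclusion will cover this host and these pathways, leaving the role in moringa open.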